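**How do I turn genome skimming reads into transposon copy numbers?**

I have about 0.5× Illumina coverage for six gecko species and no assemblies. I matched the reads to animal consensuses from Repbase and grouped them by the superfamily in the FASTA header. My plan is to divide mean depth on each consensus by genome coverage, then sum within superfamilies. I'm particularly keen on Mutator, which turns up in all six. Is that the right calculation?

**Best answer**

The thing that catches my eye is Mutator in a vertebrate, identified only by a FASTA header. Some such entries have no Mutator transposase behind them. Reads inherit a wrong name just as assembly hits do, so your arithmetic could be fine and the whole total still misassigned. Six species agreeing is no reassurance when they share one library.

Fortunately, the main check needs no assembly. Take the consensuses that attracted reads and get their six-frame translations. Align these to a trusted DDE domain set containing varied Mutator-like, hAT and P proteins, but none of your candidates. Keep a family as Mutator if its three catalytic positions and adjoining motifs fit that group, using a maximum-likelihood tree for close calls. Without a transposase, it needs terminal sequences and target site duplications linking it to a family that passed, which skims may not give you.

Apply your depth formula to the survivors and list the rest separately. With no survivors, report "none confirmed", which leaves open whether geckos have any. If you can't do the alignments, flag the estimates as unverified.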